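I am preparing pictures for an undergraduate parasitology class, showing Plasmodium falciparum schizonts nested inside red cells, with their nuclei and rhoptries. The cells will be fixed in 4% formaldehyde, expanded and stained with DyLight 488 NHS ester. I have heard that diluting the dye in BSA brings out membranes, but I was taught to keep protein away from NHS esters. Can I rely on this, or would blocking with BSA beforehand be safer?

Use BSA in the dye solution for your membrane pictures. In dividing and fully segmented P. falciparum schizonts with your fixation and dye, it outlines the red cell membrane, the parasite plasma membrane and the nuclear membrane. NHS esters do react with protein amines, but following the usual rule here costs you those clearer outlines. Without BSA you get mainly protein-dense features, such as rhoptries and centriolar plaques, and that remains true if you block in BSA first.

Cut the expanded, blocked gel in two. Give one half 10 µg/mL dye in 3% BSA/PBS with DAPI for 2.5 hours, in darkness at room temperature. Stain the other half with dye in plain PBS. State the diluent in each caption, and call the rims membrane outlines, since the dye may be marking something other than lipid.

I would be less confident about gametocytes or another fixative, and would compare both diluents before adding such slides. For this class, show the nested compartments from the BSA half and the rhoptries from the PBS half.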